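Whatever I add to make a measurement possible can become part of the result. Two things in my reading bring this home.

Mice with degenerating retinas have a spontaneous electrical rhythm in the eye. Urethane, given to anaesthetise them for recording, makes it slower and more regular, for unknown reasons. A filter designed from those recordings ends up tuned too low.

In fly eyes, a signalling reporter that is harmless in controls can aggravate a partial gene knockdown, so that a wave of differentiation never starts instead of merely stalling. Its extra regulatory DNA is possibly responsible. I see no common mechanism, but both aids act as uncounted treatments.

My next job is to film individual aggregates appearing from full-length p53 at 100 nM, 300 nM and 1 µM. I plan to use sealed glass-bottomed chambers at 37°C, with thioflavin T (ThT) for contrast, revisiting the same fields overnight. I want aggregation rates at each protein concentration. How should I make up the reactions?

Filming means that my stain shares the whole reaction with its target. If binding changes the target's behaviour, every sample will be affected, leaving no untouched reference.

So ThT is my urethane or reporter, and assembly is my rhythm or wave. Neither analogy gives a dose or direction. I simply have to know that 10 µM ThT inhibits dilute p53 aggregation, probably by binding assembling species. Copying a 20 µM plate-reader recipe would make my rates too low.

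I'll start every reaction at 1 µM ThT, which shows single aggregates without significant perturbation. It works even with 1 µM protein, so I need no molar excess. At 100 nM protein, I'll compare 0, 0.5, 1, 5 and 10 µM dye, topping all up to one concentration before the final count. I'll keep the least that allows filming and matches dye-free growth. If images are faint, I'll average about 50 frames of 50 ms before considering more dye.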